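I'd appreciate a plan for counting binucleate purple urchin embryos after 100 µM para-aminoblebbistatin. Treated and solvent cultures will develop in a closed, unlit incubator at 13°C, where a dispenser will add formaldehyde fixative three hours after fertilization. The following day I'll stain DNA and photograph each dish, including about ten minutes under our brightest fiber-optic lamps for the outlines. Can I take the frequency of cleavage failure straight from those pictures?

Yes, you can count directly from the pictures. Bright lamps matter when embryos arrested with this drug are alive: 5–7 minutes of intense white fiber-optic light starts them constricting, and they can divide without washout. Yours will develop in darkness and be fixed before they reach the lamps. Whether that release comes from heat or from drug inactivation is unresolved, but neither could make a fixed embryo cleave.

Begin with the solvent sample and confirm that it divided normally. Then choose treated fields without regard to appearance, and classify fertilized embryos as undivided, deeply furrowed or divided. Put elongated, flattened and slightly pinched embryos in the undivided class, since those shapes occur while the block holds. Use the DNA stain to count nuclei, focusing through each embryo so that one nucleus doesn't hide another.

Report undivided binucleate embryos as a fraction of all fertilized embryos scored, and list the other classes alongside. You need no extra lighting control, so use whatever brightness gives clear outlines.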